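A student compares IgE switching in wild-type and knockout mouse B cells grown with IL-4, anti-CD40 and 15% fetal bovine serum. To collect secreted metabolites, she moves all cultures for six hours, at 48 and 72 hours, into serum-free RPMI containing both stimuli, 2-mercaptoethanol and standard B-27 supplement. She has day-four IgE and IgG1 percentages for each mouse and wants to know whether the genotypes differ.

Glucocorticoids in fetal bovine serum support IgE switching but matter little for IgG1.

1. When does this distort an experiment? It does so when serum is removed without replacing them. Two six-hour periods suffice to lower IgE selectively.
2. Did these cells lose that support? They did not, because B-27 contains corticosterone and fully maintains IgE switching through such periods. Its albumin can bind drugs, but she applied none.
3. How should she proceed? She should compare each isotype between genotypes as usual, with mice as replicates. No additional steroid or correction is needed.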